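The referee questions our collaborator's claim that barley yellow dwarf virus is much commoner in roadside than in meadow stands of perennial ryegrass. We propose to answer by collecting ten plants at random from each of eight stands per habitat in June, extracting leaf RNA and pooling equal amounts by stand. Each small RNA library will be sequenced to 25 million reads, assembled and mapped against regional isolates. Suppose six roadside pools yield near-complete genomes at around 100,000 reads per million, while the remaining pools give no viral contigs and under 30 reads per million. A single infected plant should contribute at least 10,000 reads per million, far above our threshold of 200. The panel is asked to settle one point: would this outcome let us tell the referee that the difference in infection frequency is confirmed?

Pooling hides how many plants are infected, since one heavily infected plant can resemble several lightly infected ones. The same unevenness matters for the negative pools, because they exclude infection only if even a weakly yielding plant would register. The figure of 10,000 reads per million comes from dividing a strong pool by ten. That describes the average plant in that pool and sets no minimum for an infected plant elsewhere.

To stay under 30, a plant would have to yield over three hundred times less, which sounds like a safe margin. Nothing in the design reveals whether it is. Experimental evidence, though limited, supplies what the arithmetic cannot: similarly infected pools of one grass species can differ a thousandfold in viral small RNAs, and a deep library can give no viral contigs when most of its plants are positive by RT-PCR. The meadows could therefore be free of virus or widely infected.

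The panel should answer no. The outcome shows infection in six roadside stands and leaves the other ten undetermined. Keep part of each extract, test all sixteen pools by RT-PCR with primers checked against the assembled genomes and regional isolates, and then test every plant in each pool that amplifies. Sequence representative products to exclude host bands. The referee can then be given infected plants out of ten for each stand, with habitats compared using stands as the replicates.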